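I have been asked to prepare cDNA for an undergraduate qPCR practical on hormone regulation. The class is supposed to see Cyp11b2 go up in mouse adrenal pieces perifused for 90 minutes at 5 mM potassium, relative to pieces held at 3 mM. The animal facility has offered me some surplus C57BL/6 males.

I need to ask for females instead. Their tissue should give the class about a doubling, whereas isolated male tissue would probably leave everyone calculating a fold change of one and blaming their pipetting. I'll put the donors on potassium-deficient food overnight, as the working recipe does, though I can't say it is required. Each mouse will supply one stimulated gland and one control. Since the sex difference isn't firmly established, I'll test aliquots myself before class, looking for the normalized Ct to fall by around one cycle.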